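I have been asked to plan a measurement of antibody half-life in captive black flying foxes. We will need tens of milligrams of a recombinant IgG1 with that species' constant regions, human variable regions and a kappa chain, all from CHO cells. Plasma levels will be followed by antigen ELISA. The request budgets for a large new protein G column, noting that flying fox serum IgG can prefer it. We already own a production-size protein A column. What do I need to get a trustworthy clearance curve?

The curve depends on what I inject. Aggregates could clear early, and inactive antibody would be invisible to my ELISA, so I need intact IgG that binds antigen. That makes purification my first decision.

The budget assumes that serum behaviour disqualifies protein A. It does not. This recombinant IgG1 purifies on both resins, probably because its Fc preserves most of the contact residues found in human IgG1. The two products look alike on gels and size exclusion, and the one from protein A is at least as active in ELISA. I cannot infer equal yields from that, so I must keep track of losses.

My steps will be these.

1. I will clean our protein A column, clarify the harvest, save a sample and load below capacity.
2. I will store all the flow-through and look for heavy chain in it. If much remains, I will try a portion on a little protein G, and switch only if that captures what protein A missed.
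3. I will wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
4. I will elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, and neutralise at once. Acetate is a feeble buffer at that pH, so I will check the bottle on the day.
5. I will confirm reduced chains of about 50 and 25 kDa and a size-exclusion peak aligned with human IgG1, removing any aggregate.
6. I will confirm antigen binding, exchange into an injectable buffer, sterile-filter and test for endotoxin.
7. I will use the same lot for dosing and for ELISA standards. After sampling under our approved animal protocol, I will fit the terminal slope of ln(concentration) against time and calculate half-life as 0.693 divided by the slope's magnitude.

I am taking the large protein G column out of the budget and making the batch on protein A.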